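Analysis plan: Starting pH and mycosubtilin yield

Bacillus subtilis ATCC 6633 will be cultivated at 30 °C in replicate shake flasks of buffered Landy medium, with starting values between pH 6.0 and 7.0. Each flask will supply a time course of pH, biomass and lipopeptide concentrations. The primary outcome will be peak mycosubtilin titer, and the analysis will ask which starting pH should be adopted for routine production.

Buffer identity changes yield in this system: from a pH 6.5 start, 100 mM MOPS supports around six times the titer that 100 mM MES does. The MES reagent is inhibitory even without pH drift, so assigning it to the acidic groups would wrongly charge its effect to low pH.

All groups will therefore receive 100 mM MOPS and no MES. Peak titers will be compared alongside measured pH, since MOPS buffers weakly near 6. We will adopt pH 6.5 unless another starting value clearly outperforms it in the same buffer.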